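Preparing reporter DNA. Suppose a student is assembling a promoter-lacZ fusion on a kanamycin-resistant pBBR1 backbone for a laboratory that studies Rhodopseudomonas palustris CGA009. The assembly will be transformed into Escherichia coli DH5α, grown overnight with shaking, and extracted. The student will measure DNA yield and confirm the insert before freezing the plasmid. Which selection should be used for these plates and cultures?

Use kanamycin at 30 µg/mL, as in routine cloning. Spread the transformation on selective plates, pick several separate colonies, and grow each overnight in broth with the same dose. Extract the plasmids, measure their concentration, and verify them by restriction digestion and sequencing.

The combination of backbone, cargo and marker does cause trouble in another setting. When CGA009 grows aerobically under kanamycin, pBBR1 carrying lacZ falls below one copy per chromosome even though the culture grows. Expression work in that host therefore calls for a gentamicin marker and 300 µg/mL gentamicin sulfate.

Here, however, every culture is E. coli. This host is readily selected with kanamycin, and the product of the exercise is DNA that is verified before anyone uses it. No conclusion rests on how much enzyme a Rhodopseudomonas culture makes. Measuring copies per chromosome or exchanging the marker would contribute nothing to this preparation. The student should carry out the usual kanamycin cloning and freeze a verified plasmid.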